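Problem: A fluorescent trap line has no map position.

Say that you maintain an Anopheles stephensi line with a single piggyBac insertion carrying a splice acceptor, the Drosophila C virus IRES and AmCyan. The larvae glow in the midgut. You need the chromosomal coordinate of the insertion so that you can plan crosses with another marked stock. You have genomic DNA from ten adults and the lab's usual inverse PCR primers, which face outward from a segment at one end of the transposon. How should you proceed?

Use the usual primers and run ordinary inverse PCR.

Primer placement in this cassette becomes a problem when the template is RNA. Splicing can bypass the designed acceptor for a cryptic one just before AmCyan, removing the IRES, so transcript assays should be anchored in the reporter's coding sequence. Your template is genomic DNA, and your question is a coordinate. The transposon ends and their neighboring bases remain in the chromosome however the message is spliced.

1. Digest the DNA with the restriction enzyme that goes with your primer set. It must leave both primer sites on the same fragment as the transposon end, with the next cut falling in the mosquito flank.

2. Inactivate or remove the enzyme so that it cannot reopen the ligated molecules.

3. Dilute the digest to a few nanograms per microliter and add T4 DNA ligase in its buffer. Dilution encourages each fragment to close into a circle instead of joining another fragment.

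4. Recover the DNA and amplify with the outward-facing primers, including the customary water blank. On a circle, these primers face each other across the unknown flank. Follow with the nested pair if the product is faint.

5. Purify and sequence the product. If nothing amplifies, the nearest restriction site may be inconveniently far away, so repeat with another compatible enzyme or with the set for the opposite end.

6. Find the end of the piggyBac terminal repeat and the adjoining target site. Keep the sequence from there to the restriction site at which the circle closed, and trim off the transposon sequence.

7. Align that flank to the mosquito assembly. A unique match gives the position, and the strand of the match, together with which transposon end you amplified, gives the orientation.

Enter the coordinate and orientation in the stock record, and plan the crosses from that position.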